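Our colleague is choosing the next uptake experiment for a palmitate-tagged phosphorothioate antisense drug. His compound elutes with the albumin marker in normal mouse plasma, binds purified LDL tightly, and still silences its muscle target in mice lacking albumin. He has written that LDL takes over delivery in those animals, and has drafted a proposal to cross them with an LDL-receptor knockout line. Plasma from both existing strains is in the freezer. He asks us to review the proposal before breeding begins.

Approving this now could commit months of breeding to the receptor for a minor carrier. Tight binding to purified LDL does not show that LDL wins in plasma, where its particles are scarce. The backbone also binds histidine-rich glycoprotein (HRG), which is roughly albumin-sized and could keep the drug at 60–80 kDa.

He should measure Kd for HRG, transferrin, albumin, HDL and LDL, with and without palmitate. He should then calculate w = C/Kd from binding-site concentrations measured in knockout plasma, where many proteins roughly double. Summing w/(1 + Σw) by elution window gives the expected profile at trace levels.

Next he should run the frozen plasma with free-probe and unconjugated controls, repeating at dosing concentrations because scarce carriers can saturate. HRG's role is unproven, so naming the carrier requires depletion and add-back. Even his original peak does not prove albumin binding.

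If little drug travels with LDL, the cross loses its rationale. Preserved silencing also does not make albumin normally irrelevant, so he should test transport through caveolin-1 and, more tentatively, FcRn.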